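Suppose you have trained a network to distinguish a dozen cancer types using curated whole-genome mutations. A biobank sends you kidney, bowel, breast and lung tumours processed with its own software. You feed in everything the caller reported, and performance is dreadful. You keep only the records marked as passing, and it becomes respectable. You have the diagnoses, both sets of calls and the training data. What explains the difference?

Most people answer that there are errors everywhere, so removing any one kind would hardly help. That guess can be wrong severalfold. Scattered errors tend to leave a pattern recognisable. A single artefact repeated in every sample probably does more harm because it pulls consistently, crowds out real mutations after normalisation, and distorts regional mutation density too.

So look for that artefact first. Within each cancer type, plot the 96 trinucleotide classes for rejected, accepted and training calls. Which bar is too tall in kidney and lung alike? Examine its surroundings, particularly runs of one base. Now take out only the rejected calls of that class, and run the unchanged network again.

Your measure is the accuracy regained divided by the accuracy that full filtering regains. It can reach roughly four-fifths with all the other rubbish still present. That size is not well established, so check it in held-out tumours, using an equal number of other rejected calls as your control removal. And when predictions matter, filter fully, because this repair is only partial.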